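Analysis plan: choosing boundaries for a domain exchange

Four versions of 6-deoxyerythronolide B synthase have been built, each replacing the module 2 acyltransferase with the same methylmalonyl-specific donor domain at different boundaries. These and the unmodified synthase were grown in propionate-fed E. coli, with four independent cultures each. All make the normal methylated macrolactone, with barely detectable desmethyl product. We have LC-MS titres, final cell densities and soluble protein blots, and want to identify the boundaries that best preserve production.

We will rank the constructs by macrolactone titre under the existing feed.

Propionate alone is an unfair test when the incoming domain needs malonyl-CoA, which is scarce in these cells. A sound malonyl domain can then give mostly methylated product, and it should be assessed with malonate feeding plus the importer MatC and ligase MatB. Our donor, however, uses methylmalonyl-CoA, as do all the other extension modules. The feed already provides that substrate, and the methylated compound is the intended product. No host modification or additional feeding condition is needed.

For each culture, we will express titre as a percentage of the unmodified synthase's mean. We will compare log titres by one-way analysis of variance and report pairwise fold differences with Tukey-adjusted confidence intervals. We will also examine titre divided by final cell density to reveal differences due to growth, and use the blots to flag poor soluble expression.

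The boundaries giving the highest reproducible titre will go forward. If two designs cannot be distinguished, we will retain both.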